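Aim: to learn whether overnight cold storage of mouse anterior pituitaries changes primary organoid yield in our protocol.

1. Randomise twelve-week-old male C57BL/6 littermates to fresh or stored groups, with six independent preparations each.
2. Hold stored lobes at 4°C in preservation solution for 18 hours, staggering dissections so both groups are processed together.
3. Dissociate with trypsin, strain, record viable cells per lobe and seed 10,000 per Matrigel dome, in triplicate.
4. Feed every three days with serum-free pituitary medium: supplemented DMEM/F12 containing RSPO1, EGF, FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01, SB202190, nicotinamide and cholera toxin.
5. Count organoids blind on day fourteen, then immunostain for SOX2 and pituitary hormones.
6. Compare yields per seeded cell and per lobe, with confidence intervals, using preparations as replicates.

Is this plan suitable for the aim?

Cold storage could change both how many cells survive dissociation and how well the survivors form organoids, and those effects can pull in opposite directions. If endocrine cells die more readily than SOX2-positive progenitors, 10,000 viable cells from a stored lobe would be enriched for organoid founders, making storage look harmless or even helpful. Your plan covers this by recording viable recovery and reporting yield per lobe alongside yield per seeded cell.

Stored tissue might also digest differently, leaving more cells on the strainer, or release cells that pass the viability count and then die in Matrigel. Both losses would appear in the yield per lobe. Since you are asking what storage does within your own protocol, they are part of the effect you want to measure. The same applies to any change in small clumps passing the strainer, which would matter more if you were claiming an absolute stem cell frequency.

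At the culture stage, the concern is whether the medium supports the right cells and whether the counted structures come from them. The factors listed are appropriate for adult mouse pituitary progenitors, and the absence of added Wnt is not a clear gap, because RSPO1 amplifies the cells' own Wnt signalling. Staining for SOX2 and hormones helps distinguish progenitor organoids from surviving endocrine aggregates, and little hormone staining would be expected in this expansion medium. Counting primary cultures avoids passaging away an early deficit, while processing both groups together keeps trypsin, Matrigel and time in culture matched.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, because the plausible losses are all captured by one of your two yield measures. The result will describe day-fourteen yield from young adult male lobes after 18 hours in this solution, with the confidence intervals showing how large a storage effect remains plausible.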